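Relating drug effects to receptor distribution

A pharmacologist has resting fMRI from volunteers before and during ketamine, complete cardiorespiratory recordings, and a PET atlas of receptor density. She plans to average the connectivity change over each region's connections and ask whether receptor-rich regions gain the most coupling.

The change map must be checked first. Tissue or physiological regression can leave structured artefacts and yield mainly gains, whereas independent component analysis (ICA) denoising can yield mainly losses. Complete recordings are therefore insufficient. Remove ICA noise, physiological and motion terms together, and repeat the receptor comparison without ICA. To test whether model size explains any difference, supplement tissue and motion regression with phase-randomised ICA and physiological terms. An ICA-like outcome suggests nonspecific signal loss. Since no pipeline provides ground truth, only receptor associations that persist across pipelines count as robust.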